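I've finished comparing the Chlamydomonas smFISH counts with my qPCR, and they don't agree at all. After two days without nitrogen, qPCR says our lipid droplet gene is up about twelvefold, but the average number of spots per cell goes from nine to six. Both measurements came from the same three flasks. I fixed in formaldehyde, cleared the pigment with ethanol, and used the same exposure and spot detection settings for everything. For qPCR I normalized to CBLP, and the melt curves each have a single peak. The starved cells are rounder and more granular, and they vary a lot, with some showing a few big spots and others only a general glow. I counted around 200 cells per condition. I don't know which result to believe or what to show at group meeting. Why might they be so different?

My best bet is that the gene is induced and smFISH is undercounting it. A few big spots or a general glow is what you'd expect when transcripts become too crowded to resolve. The twelvefold figure may also be inflated, though.

These are the causes I'd consider, likeliest first:

- Crowded transcripts are being merged or rejected by the spot detector. Measure total probe intensity per cell, subtract the background from matched no-probe cells, and divide by the intensity of a single spot in unstarved cells to estimate transcript numbers.
- Starved cells are harder to image and label. Autofluorescence can produce both glow and blobs, while starch, lipid and altered walls can obscure spots or limit probe access. Try longer ethanol or methanol clearing, and check access with a control probe such as oligo(dT).
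- CBLP has fallen. Nitrogen starvation reduces RNA per cell, so a sixfold drop in CBLP and a doubling of your transcript would read as twelvefold. Compare raw Cq values and RNA yield per cell, and add a second reference. Ideally, spike an external RNA into equal cell numbers before extraction.

The quickest test is to image starved cells with and without probe, including a shorter exposure to avoid saturation. If the glow and big spots need the probe, crowding is likely, and losing them after RNase pretreatment would argue against probe sticking to granules. If they appear without probe, you have autofluorescence. Meanwhile, you can check the Cq values today. At equal RNA input, your target should come up about 3.6 cycles earlier if it accounts for the whole change.

Next time, sample at 0, 2, 6, 24 and 48 hours to catch induction while spots are still countable and the cells less granular.

At group meeting, show both results, with raw Cq values and representative images. Say that the transcript rises relative to CBLP and that the starved cells can't yet be counted reliably. I wouldn't present nine to six as a decrease.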